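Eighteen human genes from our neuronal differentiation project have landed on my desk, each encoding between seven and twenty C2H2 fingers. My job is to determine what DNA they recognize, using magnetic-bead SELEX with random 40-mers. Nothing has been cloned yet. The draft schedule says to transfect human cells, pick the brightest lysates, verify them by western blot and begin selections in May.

I want to rewrite that schedule before any cloning starts. Human cells sound right for folding and zinc loading, yet I would expect only about three motifs from these eighteen. With wheat germ extract I could hope for nine or ten, and with bacterial translation perhaps two. Those are loose forecasts, which I can test by putting a matched subset and a known binder through each system together.

So I will build SP6 wheat germ constructs with eGFP at the N terminus, making the biggest proteins both whole and as isolated arrays. Coupled transcription-translation will supply 5 µL for each selection in each cycle. Then come anti-GFP capture, washing, library binding in mild zinc-containing buffer, thorough washes and PCR. One extra PCR cycle with fresh primers and nucleotides, followed by mung bean nuclease, will limit single-stranded artifacts.

Picking the brightest samples is out, since neither brightness nor a clean band forecasts enrichment. Everything that expresses goes forward. I will accept motifs after an independent assay, or at least a repeat, and transfect cells for the holdouts.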